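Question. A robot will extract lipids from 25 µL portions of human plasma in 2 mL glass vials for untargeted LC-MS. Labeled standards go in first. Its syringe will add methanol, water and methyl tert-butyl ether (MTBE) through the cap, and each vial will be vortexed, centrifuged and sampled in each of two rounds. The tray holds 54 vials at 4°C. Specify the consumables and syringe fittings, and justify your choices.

Model answer. The order of operations matters, because a barrier is punctured and then splashed with solvent. A layered material is only as inert as its coating while that coating is whole. Once it breaks, liquid reaches the layers underneath and extracts whatever will dissolve.

The customary PTFE/silicone septum is such a material. Repeated piercing fractures the PTFE, and vortexing washes MTBE over the silicone. The resulting polysiloxanes give intense peaks that can suppress ionization and take up fragmentation scans, so scarce lipids could be underestimated or missed.

The vials should therefore be closed with plain PTFE discs that have no elastomer backing. Expect polysiloxane peaks to fall more than a hundredfold, although the figure may vary with supplier and puncture count. A red rubber backing gives only about a tenfold reduction. The discs do not reseal, but they work if waiting vials stay at 4°C and are processed promptly.

This choice also determines the needle. Blunt tips occasionally punch out pieces of disc, which clog the syringe or fall into the sample, and conical tips with a bottom port can still clog. Fit a conical, side-port needle, point style 5.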